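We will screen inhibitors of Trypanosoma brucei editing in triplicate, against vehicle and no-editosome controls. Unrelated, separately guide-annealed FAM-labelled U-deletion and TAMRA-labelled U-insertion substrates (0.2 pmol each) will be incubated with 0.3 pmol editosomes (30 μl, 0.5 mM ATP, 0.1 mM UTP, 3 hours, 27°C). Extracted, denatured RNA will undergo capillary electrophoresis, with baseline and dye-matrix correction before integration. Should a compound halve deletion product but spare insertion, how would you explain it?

If a deletion-selective hit later proved false despite good controls, the cause would have to be something that vehicle and enzyme-free wells cannot reveal. Sharing a tube is one candidate, since 0.4 pmol of substrate meets 0.3 pmol of editosomes, not all necessarily active. However, the vehicle wells contain the same competition, and unrelated, separately annealed substrates should not exchange guides. A general inhibitor would have to redistribute enzyme strongly enough to cancel its whole effect on insertion, which is unlikely.

Optical interference is weaker still. Matrix correction handles bleed-through for on-scale peaks, while extraction and electrophoresis separate most compounds from the RNA. Expressing each product as a fraction of its own dye's signal also cancels uniform quenching and recovery losses.

The three-hour endpoint could hide some slowing of insertion if that reaction finishes much earlier than deletion. That requires a substantial difference in kinetics, which nothing here indicates, and an earlier time point on hits would check it.

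I would therefore explain the result as preferential inhibition of the deletion pathway. This is mechanistically reasonable because deletion uses a U-specific exonuclease and mainly the ligase REL1, whereas insertion uses the uridylyl transferase RET2 and mainly REL2. Your FAM trace should locate the block. Accumulation of untrimmed or partly trimmed fragments points to the exonuclease, while fully trimmed but unligated fragments point to ligation, probably by REL1. If your substrates are not pre-cleaved, persistent uncut RNA would instead implicate the deletion endonuclease.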